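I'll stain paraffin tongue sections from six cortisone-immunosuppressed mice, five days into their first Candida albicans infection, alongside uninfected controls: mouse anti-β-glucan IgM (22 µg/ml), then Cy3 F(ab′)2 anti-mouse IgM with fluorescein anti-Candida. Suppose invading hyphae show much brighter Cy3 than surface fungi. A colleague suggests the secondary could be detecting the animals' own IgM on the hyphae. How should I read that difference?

What Cy3 physically reports is mouse IgM, whether I applied it or the animal made it. The F(ab′)2 format avoids Fc receptor binding but cannot tell those two apart. Mice have natural IgM against fungal walls, and invading hyphae lie nearer to tissue fluid, so the colleague's mechanism could produce this pattern. Uninfected tongues cannot test it, because they contain no fungi to coat.

How much signal would I expect if the primary bound nothing? Five days into a first infection under cortisone, the induced antibody response should be weak. Serum IgM is roughly a few hundred µg/ml, but only a small fraction recognises Candida, and this large molecule enters avascular epithelium poorly. Damage allows some leakage, although the steroid limits exudation. Whatever binds must then remain detectable after fixation and paraffin processing. Against that, I am putting 22 µg/ml of intact, specific IgM directly onto a polysaccharide that survives processing well. I would expect host IgM to appear mainly in vessels and exudate, with perhaps a faint fungal coating. To explain much brighter hyphae, it would have to rival or exceed the primary, which seems unlikely.

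I also wonder whether cutting exposes buried glucan. It does, but the blade cuts both surface and invading fungi, so it is a poor explanation for a large regional difference. It mainly limits my claim to accessibility in sections. Comparable fluorescein staining in both locations would also argue against differences in fungal mass or reagent access.

I would therefore read the brighter Cy3 as more antibody-accessible β-glucan on invading hyphae, with host IgM probably a minor contributor. To answer the colleague directly, I would stain an adjacent infected section with irrelevant mouse IgM at 22 µg/ml in place of the primary, using identical imaging settings. I expect those hyphae to be fluorescein-positive and nearly dark in Cy3.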